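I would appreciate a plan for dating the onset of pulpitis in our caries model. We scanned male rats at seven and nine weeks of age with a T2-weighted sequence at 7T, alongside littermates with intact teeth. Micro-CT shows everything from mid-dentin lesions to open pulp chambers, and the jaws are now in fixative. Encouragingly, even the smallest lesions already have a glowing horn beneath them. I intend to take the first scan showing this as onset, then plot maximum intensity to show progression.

Expect the intact littermates to have that glow too. Healthy horns are nearly always bright, so the finding cannot date onset.

Use those littermates to outline normal brightness at each age, and label anything confined to the horn as indistinguishable from normal. For progression, trace how far brightness extends through the coronal pulp on consecutive slices. Your intensity plot would probably stay flat as inflammation spreads, then dip at exposure, where a focal dark zone suggests the most severe disease. Finally, stain the fixed jaws for CD43 and CD68, because these scans cannot establish or exclude early pulpitis.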